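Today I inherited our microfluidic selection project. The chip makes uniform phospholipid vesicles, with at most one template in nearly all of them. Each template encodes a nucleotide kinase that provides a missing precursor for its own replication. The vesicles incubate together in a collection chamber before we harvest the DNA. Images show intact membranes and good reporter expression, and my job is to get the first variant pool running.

The chip controls where genes start, but nucleotides might still travel between vesicles and feed dead variants. Neither their charge nor good expression rules that out. I will try roughly 30 mol% cholesterol to lower permeability, make active and dead vesicles in separate runs, and incubate them apart and together at 1:1, with external DNase. Any extra dead-template amplification together, measured by specific qPCR, signals cross-feeding. That percentage is only a starting point borrowed from freeze-thawed liposomes, so I will also run our current lipids and compare enrichment and DNA recovery.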